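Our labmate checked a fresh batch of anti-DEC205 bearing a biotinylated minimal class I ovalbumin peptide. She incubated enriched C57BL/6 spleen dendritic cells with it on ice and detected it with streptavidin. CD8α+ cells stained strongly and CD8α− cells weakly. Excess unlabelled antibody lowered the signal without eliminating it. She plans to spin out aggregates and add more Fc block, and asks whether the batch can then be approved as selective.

Approval should wait, because neither cleanup step would stop the epitope itself from binding cells. That route works on ice and would explain both the weak CD8α− staining and the incomplete blockade. CD8α+ cells would be brighter because they bind both parts of the conjugate.

The decisive reagent is free peptide, which must be unbiotinylated so that streptavidin ignores it. Prepare an isotype conjugate with comparable peptide loading, and titrate to a dose below saturation, probably around 30 nM. Test both conjugates after 15 minutes with buffer, 15 µM free peptide, 100 µg/ml unlabelled anti-DEC205, or the two competitors together. Include biotinylated, peptide-free anti-DEC205 as the reference pattern. Score each subset's medians as (unblocked − blocked)/(unblocked − background).

If the epitope is responsible, free peptide should remove most isotype staining but only some targeted staining. She should then switch to a longer peptide or, better, a full-length ovalbumin fusion. Approve the replacement when receptor blockade abolishes its signal and its isotype sits near background. These effects are poorly quantified, so she should repeat the measurements.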